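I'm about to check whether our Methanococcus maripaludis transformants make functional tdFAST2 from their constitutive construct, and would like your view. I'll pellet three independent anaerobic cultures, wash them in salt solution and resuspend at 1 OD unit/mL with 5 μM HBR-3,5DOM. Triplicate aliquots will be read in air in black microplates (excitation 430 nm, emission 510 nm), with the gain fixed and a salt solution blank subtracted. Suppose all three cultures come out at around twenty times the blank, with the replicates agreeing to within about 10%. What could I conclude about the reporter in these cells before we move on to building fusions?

Let's imagine that we build the fusions and later discover that the reporter never worked, despite a strong, reproducible signal today. What could our controls have missed? The blank contains no cells, so anything fluorescent in the cells counts as reporter. Agreement among three cultures would not help, because all three contain the same native fluorophores.

Methanococcus has an abundant one in coenzyme F420. Its oxidised form absorbs near 420 nm and emits around 470 nm, with a tail extending through 510 nm. Washing and reading in air favour that fluorescent form. Our 430 nm excitation is therefore well placed to detect it, and twenty times a nearly dark salt blank is entirely plausible without any reporter.

Now we put the intended fluorophore beside it. HBR-3,5DOM bound to FAST absorbs maximally near 520 nm and emits near 600 nm. At 430 nm we excite it poorly, and at 510 nm we collect almost none of its emission. For our reading to report tdFAST2, that negligible contribution would have to outweigh a bright native cofactor measured near its optimum. Air itself is no problem for FAST, which binds its fluorogen with or without oxygen.

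So we could conclude nothing about functional tdFAST2 from this result. The signal would most likely be F420 autofluorescence, and untransformed cells should give much the same value. Before building fusions, we should read at about 515 to 520 nm excitation and 600 nm emission, comparing transformants with empty-vector or parental cells at matched density, each with and without 5 μM fluorogen. A fluorogen-dependent signal in the transformants, clearly above that of control cells given the same dye, would show that the reporter is functional.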